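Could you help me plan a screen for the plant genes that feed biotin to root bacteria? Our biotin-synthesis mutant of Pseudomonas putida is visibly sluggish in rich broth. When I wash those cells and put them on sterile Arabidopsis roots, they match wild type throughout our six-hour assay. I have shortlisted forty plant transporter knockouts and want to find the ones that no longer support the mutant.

First establish that the roots supply anything. Even cells that struggle in broth may bring enough biotin for hours of normal growth elsewhere, making all forty lines look alike.

Pre-grow mutant and wild type in defined medium with biotin low enough to limit yield while preserving viability, and also with ample biotin. Inoculate roots with and without added biotin, and sample well beyond six hours. If only the depleted mutant stalls and biotin rescues it, reserves probably explained your result, so postpone the screen. If it keeps pace over many generations, investigate plant supply using depleted inocula.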